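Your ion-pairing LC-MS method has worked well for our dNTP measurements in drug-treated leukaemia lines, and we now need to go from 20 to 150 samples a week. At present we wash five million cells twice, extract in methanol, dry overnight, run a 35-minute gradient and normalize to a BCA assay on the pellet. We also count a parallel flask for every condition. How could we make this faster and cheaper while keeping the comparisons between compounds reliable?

Shorten the gradient first, since 150 runs currently take nearly 90 hours.

1. Aim for 12 to 15 minutes on a shorter column with the same chemistry, keeping dGTP resolved from ATP, which shares its mass.
2. Drop the parallel flasks and keep BCA, which better accommodates drug-induced changes in cell size. Count intact cells in an aliquot, since dead cells add protein and can mimic depletion. Summed NTPs can replace BCA only if they track those counts. Check each compound, as some raise NTPs, making dNTPs look low.
3. Try one to two million cells in plates, with one quick cold wash.
4. Extract in about 200 µL with isotope-labelled standards, so drying takes an hour or two.

Before switching, compare both methods on about 20 split samples, including your strongest depleter, and restore cell numbers if dGTP becomes marginal. Put vehicle controls on every plate, randomize injections and run a pooled QC every ten.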